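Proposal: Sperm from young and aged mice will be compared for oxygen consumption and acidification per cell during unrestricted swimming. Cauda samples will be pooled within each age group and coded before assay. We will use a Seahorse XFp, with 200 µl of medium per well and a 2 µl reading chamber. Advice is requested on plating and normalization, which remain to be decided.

Review: This design takes a local reading of a dispersed population. Such readings reflect only the members nearby, so both the input and the arithmetic must be based on the volume actually observed.

With 1% of each well observed, the usual million sperm would shrink to an effective 10,000. An age difference could be lost in background, and dividing by the well total would understate both groups about 100-fold.

Please specify uncoated wells containing about 8 × 10⁶ sperm each. Free mouse sperm maintain stable rates at this load, as mixing reoxygenates them between measurements. State a cycle of two minutes mixing, one waiting and three measuring, and confirm oxygen recovery in both age groups. Add a post-run count of 10 µl from each mixed well, and express the rates per sperm present in the 2 µl chamber.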